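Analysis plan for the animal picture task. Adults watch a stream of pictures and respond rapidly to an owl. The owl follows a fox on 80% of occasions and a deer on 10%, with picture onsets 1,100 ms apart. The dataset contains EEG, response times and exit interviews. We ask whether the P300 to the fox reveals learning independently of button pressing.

People who know a rule act on it only some of the time, and the enlarged cue P300 appears to accompany those prepared, fast trials. A plain fox-minus-deer average could therefore miss knowledge in a cautious participant.

We will link cues to correct owl responses and measure parieto-occipital amplitude at 300–600 ms, separating early from late blocks and aware from unaware participants. Two comparisons will decide the interpretation.

First, each deer trial will be paired with an unused fox trial from the same person, within 5 ms in response time and nearest in the session. We will average fox minus deer amplitude, then repeat at 10 and 15 ms. Second, using fox trials only, we will compute fastest-third minus slowest-third amplitude.

A vanishing matched effect, with a speed effect resembling the plain difference, will indicate cue use, leaving the interviews to measure knowledge. Survival at every tolerance will support sensitivity beyond speed. Because published findings are mixed, we will check both possibilities using confidence intervals that respect participant grouping.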